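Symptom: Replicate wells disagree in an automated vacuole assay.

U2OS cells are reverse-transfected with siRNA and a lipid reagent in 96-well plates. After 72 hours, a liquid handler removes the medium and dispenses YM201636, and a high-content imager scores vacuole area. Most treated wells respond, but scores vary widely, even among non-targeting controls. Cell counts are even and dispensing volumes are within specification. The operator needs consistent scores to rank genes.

**Possible cause:** The program exchanges the medium only once. Aspiration leaves liquid containing transfection reagent, with which YM201636 can readily precipitate. Wells may therefore receive equal volumes yet hold different amounts of dissolved inhibitor, creating false hits. Clear source solution does not exclude this, and a three-day delay is not known to prevent it. Nor does a visible response prove full delivery, since low doses also cause vacuoles.

**Remedy:** Program at least three complete-medium washes ahead of the dispense.

1. Lay out mock-transfected, untransfected and transfected vehicle wells on each plate.
2. Warm enough complete medium for at least four fills per well, plus priming volume.
3. Prepare the inhibitor in fresh medium, using reservoirs and tips that have not carried transfection mixture.
4. Empty the wells, slowly dispense a normal working volume of drug-free complete medium, about 100 µL, agitate gently, and aspirate.
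5. Run that wash at least three times across the whole plate, controls included. Refill promptly so that monolayers stay wet.
6. Dispense inhibitor or vehicle, time the exposure from this point, and incubate.
7. Take transmitted-light images after dispensing and before the final scan. Look for particles beyond those in transfected vehicle wells.
8. Confirm that mock-transfected and untransfected wells dosed from the same reservoir give similar scores.

**If the fault persists:** When particles or a weak mock response remain, add wash cycles before increasing the concentration. Set the final dose and exposure on washed plates, and repeat the affected plates before ranking genes. Apilimod provides a second inhibitor for confirming hits, with 30 to 100 nM for four hours as a starting point.

**Limits:** The incompatibility was noticed at the bench, and its mechanism and extent are undetermined. Three cycles is a working minimum that steps 7 and 8 let you assess on your instrument.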